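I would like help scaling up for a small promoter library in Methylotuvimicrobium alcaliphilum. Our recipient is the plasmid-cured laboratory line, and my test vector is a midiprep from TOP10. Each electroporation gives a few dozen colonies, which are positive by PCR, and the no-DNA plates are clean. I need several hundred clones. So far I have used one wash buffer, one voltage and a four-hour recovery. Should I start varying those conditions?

Yes, ordinary optimization is the right next step. The time to hold off with this organism is when the plasmid comes from an unknown host or one lacking Dcm methylation, such as BL21 or JM110, because that DNA may give nothing however you pulse it. Your TOP10 is Dam⁺ Dcm⁺, so the DNA is already suitable. Your recipient also lacks the native plasmid that may hinder IncP vectors in the wild type.

1. Set aside enough of your current midiprep for the whole comparison. Use the same mass and volume in every cuvette, and harvest cells at a consistent density.
2. Include your present protocol as the reference in each session, together with a no-DNA control.
3. Start with recovery, since you can sample one pulsed culture repeatedly. Compare four hours, overnight and a longer period, all without antibiotic. Cells can divide during a long recovery, so some extra colonies may be siblings that add no library diversity.
4. Divide one harvest between your present wash buffer and one or two other low-conductivity buffers. Try each at your current voltage and at a setting on either side. Record time constants and any arcing.
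5. Plate known fractions, and calculate efficiency as colonies / (micrograms of DNA × fraction plated). Plate a dilution without antibiotic as well, so that you can tell when a setting kills too many cells.
6. Repeat the comparison with about three independent cell batches. Choose a condition that performs consistently, and check a sample of its colonies by PCR.
7. Prepare the library in TOP10 as well, and pulse it beside your test vector. If only the test vector works, examine the library and its preparation.

Use the measured yield to decide how many cuvettes to pool. At your scale, even a modest improvement combined with several parallel pulses may be enough.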